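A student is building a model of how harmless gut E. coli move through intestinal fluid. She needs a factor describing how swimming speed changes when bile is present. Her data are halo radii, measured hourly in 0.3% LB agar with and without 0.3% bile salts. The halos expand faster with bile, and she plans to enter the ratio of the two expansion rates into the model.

Consider what produces a halo. Cells multiply, follow nutrient gradients and swim through pores, so the expansion rate is R = F(swimming, growth, chemotaxis, gel).

A ratio of rates reflects every input that changes. Bile salts can soften 0.3% agar at concentrations as low as 0.1%, so the ratio can exceed one while swimming stays constant. The evidence for softening is qualitative, leaving no known factor to divide out. She can check her own gels by comparing how far identical beads sink.

One way to hold the gel term fixed is to grow cells with and without bile, wash them, and promptly assay both on bile-free plates. However, the swimming term may then relax to its untreated value, so a ratio of one could conceal a real response.

The model therefore requires a measurement that removes the gel while retaining exposure. She should film cells grown and kept in each broth, calculate v = path length / time for each swimmer, and use:

Speed factor = mean v with bile / mean v without bile.

The motile fraction should enter the model separately.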